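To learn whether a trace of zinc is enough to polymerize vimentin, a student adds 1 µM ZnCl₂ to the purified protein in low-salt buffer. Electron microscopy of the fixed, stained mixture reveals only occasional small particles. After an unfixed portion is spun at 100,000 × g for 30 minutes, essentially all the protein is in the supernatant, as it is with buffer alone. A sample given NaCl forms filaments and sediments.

**When can a nearly blank grid conceal vimentin assembly?**
This happens when zinc, at around 0.5 to 2.5 mM, creates large bundles that grids miss. Those are best assembled on a slide and observed unwashed by light microscopy.

**Could such bundles account for this student's images?**
No. Bundles would sediment, and her protein remained in the supernatant, so there is no substantial hidden product.

**What should she conclude?**
She should accept the micrographs and report no detectable polymerization at this zinc concentration, showing the gel and the NaCl control alongside them.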